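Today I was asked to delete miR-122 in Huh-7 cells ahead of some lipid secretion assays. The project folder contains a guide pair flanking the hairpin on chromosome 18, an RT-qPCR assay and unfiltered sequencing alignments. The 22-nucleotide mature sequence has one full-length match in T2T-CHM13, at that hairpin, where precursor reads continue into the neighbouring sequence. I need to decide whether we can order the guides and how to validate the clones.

The key step is confirming that the hairpin I'm cutting is the source, and the folder already answers that. There is a single full-length match in a complete assembly, with precursor reads specific to that locus.

I would hesitate over a very short microRNA placed using an older reference, where most ribosomal DNA is missing. That is the concern with miR-1275 and miR-4466, which match transcribed ribosomal repeats besides their chromosome 6 genes. Whether those repeats yield the mature RNAs is unsettled, with mixed findings, and needs testing in the cells concerned. Here the assembly includes the repeats and offers no second candidate. I expect the deletion to remove miR-122, and I have no reason to commission nascent RNA mapping.

I'll order the guides after the usual off-target review, isolate clones, sequence the junctions and confirm that no intact allele remains. As with any knockout, I'll check the mature RNA by RT-qPCR against parental cells and a blank. Several independent clones with no signal above background can then go into the lipid assays.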